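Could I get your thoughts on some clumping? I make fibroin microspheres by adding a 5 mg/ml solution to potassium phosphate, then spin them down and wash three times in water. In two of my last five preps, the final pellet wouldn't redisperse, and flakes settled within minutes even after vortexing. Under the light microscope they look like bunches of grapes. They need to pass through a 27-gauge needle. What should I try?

My best bet is that the spheres are being pressed together in the centrifuge before they have fully hardened. Bunches of grapes mean that they formed properly and stuck afterwards. On the next prep, check a drop under the microscope before spinning and after each wash to see when it starts.

- If clumps appear after the first spin, cure longer and spin more gently. Leave the spheres in phosphate overnight, then try 1,000 to 2,000 g for 10 minutes. Resuspend each pellet fully in a small volume before topping up. If they still fuse, harden them in 70% ethanol for 30 minutes, after dialysing out the phosphate so it doesn't separate.
- If they appear in later washes, check the water's pH. Unbuffered water can be acidic enough to weaken fibroin's negative charge, so wash in 1 to 5 mM buffer at pH 8.
- If they are there before spinning, suspect ageing fibroin or uneven mixing. Use fresh, clarified stock and mix rapidly into 1.25 M phosphate at pH 8. Check whether the two failures used older stock.

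For existing clumps, try a few 10 second pulses of low-power probe sonication on ice. Anything that survives is probably fused and best remade, washing by dialysis if necessary.

A 27-gauge bore is about 200 µm, so pass the suspension through a 40 µm strainer, then test injection and recovery at your final concentration.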